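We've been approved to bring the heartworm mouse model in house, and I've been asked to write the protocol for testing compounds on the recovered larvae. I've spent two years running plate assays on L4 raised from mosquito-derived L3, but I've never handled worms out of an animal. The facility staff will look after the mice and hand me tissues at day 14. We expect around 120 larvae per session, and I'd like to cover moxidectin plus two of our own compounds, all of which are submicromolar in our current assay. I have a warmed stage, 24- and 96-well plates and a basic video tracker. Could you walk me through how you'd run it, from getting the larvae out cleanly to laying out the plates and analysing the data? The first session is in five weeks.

Plan much higher doses. Mouse-reared L4 can be a hundredfold less sensitive, probably because cultured larvae are stunted and frail. For moxidectin, use 0.3, 3, 10, 30, 60 and 100 µM. Your compounds may shift differently, so span their current EC50s to 300 to 1,000 times higher, checking beforehand for precipitation in medium.

Request skin, subcutaneous tissue and muscle promptly, kept warm and separated by mouse. Tease apart in your usual medium with antibiotics at 37 °C, collecting emerging larvae hourly for three hours with wide-bore tips. Wash three times, rest overnight and discard damaged worms.

Plate singly in 200 µl in inner 96-well positions, balancing mice across treatments. Use six concentrations per compound with five larvae each, plus 18 vehicle (matched DMSO throughout, at most 0.5%) and six heat-killed controls.

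Film warm before dosing and daily for six days. Normalise to baseline, then vehicle, and fit curves across three independent sessions. If inhibition never reaches 50%, report the EC50 as above the top soluble dose. Paralysis can underestimate efficacy in animals.

Rehearse now with cultured L4 in uninfected tissue, and run age-matched cultured larvae alongside each session, adding lower doses, to measure the shift.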